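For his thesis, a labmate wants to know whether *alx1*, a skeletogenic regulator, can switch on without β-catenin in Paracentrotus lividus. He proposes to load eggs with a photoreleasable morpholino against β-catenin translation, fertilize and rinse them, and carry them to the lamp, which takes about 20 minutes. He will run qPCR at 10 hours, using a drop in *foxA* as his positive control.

The weak point is the interval between fertilization and the lamp. With that delay, skeletogenic transcripts remain close to control levels, even though they are lost when translation is blocked before fertilization. A normal *alx1* value would therefore settle nothing. Neither would a drop in *foxA*, which still occurs with release 4 hours in, or an animalized appearance, which most of these embryos will have anyway.

He should put plain morpholino into unfertilized eggs and make that his main comparison with controls. He should also add *tbr* to the plate and require that it disappear along with *foxA*. A second collection, at 15 hours if he cultures at 18°C, will help separate activation from maintenance, and in situ hybridization will show changes in which cells express the gene. Any lamp-treated group needs irradiated uninjected and unirradiated injected siblings.

I recommend going ahead once the egg injection with plain morpholino is added. If it removes *alx1*, he should report dependence, however normal the delayed sample looks.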